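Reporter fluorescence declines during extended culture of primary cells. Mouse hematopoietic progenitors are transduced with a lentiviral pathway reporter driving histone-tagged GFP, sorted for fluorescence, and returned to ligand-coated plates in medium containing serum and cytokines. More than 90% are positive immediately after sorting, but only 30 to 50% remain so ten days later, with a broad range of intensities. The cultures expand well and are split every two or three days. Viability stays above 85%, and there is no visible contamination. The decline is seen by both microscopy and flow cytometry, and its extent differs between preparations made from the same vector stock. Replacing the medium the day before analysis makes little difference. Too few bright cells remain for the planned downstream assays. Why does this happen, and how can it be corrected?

Most likely, many cells stop signaling as they differentiate or lose ligand contact, and rapid division then dilutes their histone-GFP. Vector silencing is the next candidate, followed by sorting on transient expression.

To distinguish these, sort the dim cells and replate them on fresh ligand for 24 to 48 hours, alongside uncoated controls. Measure GFP, an endogenous target gene, progenitor markers and vector copy number.

- If GFP and the target both recover, stimulation was limiting. Use freshly coated plates at every split and lower the density, since changing medium does not renew ligand.
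- If neither responds and cells have lost c-Kit or gained CD11b, differentiated cells have taken over. Shorten the culture and try serum-free medium with SCF and TPO, minimizing IL-3 and GM-CSF.
- If only the target responds and vector is present, suspect silencing. Use an insulated backbone or cells from a reporter mouse.
- If vector is largely absent, you sorted transient expression or untransduced cells outgrew the rest. Wait at least 72 to 96 hours after transduction and check sort purity.

For the next attempt, start with more cells and run the assays three to five days after sorting, re-sorting just beforehand if necessary. Longer term, add a constitutive second color so you can select transduced cells independently of pathway activity.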